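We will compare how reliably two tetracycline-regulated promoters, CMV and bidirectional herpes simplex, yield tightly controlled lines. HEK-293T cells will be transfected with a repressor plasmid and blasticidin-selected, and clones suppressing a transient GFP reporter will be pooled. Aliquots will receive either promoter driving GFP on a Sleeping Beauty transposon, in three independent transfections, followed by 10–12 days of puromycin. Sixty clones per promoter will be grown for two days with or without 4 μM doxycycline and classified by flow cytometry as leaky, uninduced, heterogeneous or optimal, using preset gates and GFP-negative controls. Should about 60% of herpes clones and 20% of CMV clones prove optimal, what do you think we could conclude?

You could conclude that the herpes promoter construct yields tightly controlled lines about three times as often as the CMV construct in these repressor-expressing HEK-293T cells.

The counts would be about 36 of 60 against 12 of 60, a gap of 40 percentage points with a rough 95% confidence interval of 24 to 56. That is well beyond sampling noise, and preset gates make the classification comparable.

Repressor levels probably do vary within the pooled host, which could make individual clones leaky or hard to induce. To create a false promoter difference, however, one arm would have to receive substantially better host cells. Both draw on aliquots of the same functionally screened pool, across three independent transfections and sixty clones each, so this variation is shared and is very unlikely to produce such a gap. If the herpes promoter tolerates a wider range of repressor levels, that is part of the reliability you set out to measure.

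In practice, expect to screen about two herpes clones per optimal line, compared with five for CMV.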